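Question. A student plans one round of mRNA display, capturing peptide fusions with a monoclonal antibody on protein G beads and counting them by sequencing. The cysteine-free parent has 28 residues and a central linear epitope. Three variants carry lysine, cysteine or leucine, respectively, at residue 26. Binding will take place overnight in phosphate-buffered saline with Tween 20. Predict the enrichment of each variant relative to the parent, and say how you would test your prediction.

Model answer. All three changes lie outside the recognised segment, which invites the prediction that nothing will happen. However, when binding is measured by retrieving tagged molecules, the rest of each molecule can influence how many are retrieved. An unchanged binding site does not ensure an unchanged count.

Residue 26 is such a bystander. A low count could be mistaken for an additional antibody contact there, especially by someone expecting the cysteine variant to dimerise and bind more avidly.

In PepSeq, a related assay using DNA-barcoded peptides, a lone cysteine tends instead to lower enrichment, even far from the epitope. Disulfide formation is a plausible but untested reason. Other flanking substitutions can have large effects without a consistent direction. For mRNA display, then, a loss with cysteine is a reasonable suspicion, though not established, and no direction can be assigned to lysine or leucine.

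The student should put each of the three amino acids at several flanking positions and run these in triplicate with the parent and plenty of nonbinders. The results should be grouped by the amino acid introduced. If the effect carries over, cysteine variants should fall below the parent across positions, and their median ratio to it will estimate the penalty.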